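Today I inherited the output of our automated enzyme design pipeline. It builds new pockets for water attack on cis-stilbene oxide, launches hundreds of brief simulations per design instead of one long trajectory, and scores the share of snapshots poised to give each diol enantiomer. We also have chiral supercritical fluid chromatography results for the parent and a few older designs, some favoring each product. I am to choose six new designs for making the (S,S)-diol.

What worries me is the phenyl on each reacting carbon. Simulated water stops about 2.8 Å from carbon, while the transition state lies near 2.4 Å. The deciding clashes and ring conjugation seem to develop over that last stretch. Every restart has the same blind spot, so these near-attack scores could be coin flips. I need the energies of both transition states.

1. I'll carry forward as many designs as I can afford, discarding none on the pipeline score.
2. From each docked model, I'll cut 300–350 atoms covering substrate, water, catalytic residues and pocket lining. I'll protonate according to the mechanism, cap severed bonds with hydrogens and freeze selected boundary atoms.
3. I'll optimize the reactant complex and both transition states with B3LYP-D3(BJ)/6-31G(d,p), trying other substrate poses too.
4. At that level I'll obtain frequencies, zero-point energies and SMD solvation with dielectric constant 4, then add both corrections to 6-311+G(2d,2p) single-point energies.
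5. I'll take ΔΔE as the (R,R) transition state's energy minus the (S,S) one's, giving enantiomeric excess ≈ tanh(ΔΔE/2RT).
6. I'll favor large positive gaps, provided the barrier above the reactant complex is reasonable. A selective design could still be slow.

The parent and older designs go first, because support for this approach is narrow and retrospective. Their reversals must come out correctly, and their errors will define a tie. I should allow for several kJ/mol, occasionally eight or more.

I'll also inspect each transition state for side-chain clashes, attacking oxygen within about 2.7 Å of ring hydrogens, and attack angles strained away from roughly 145°. The dihedral between the epoxide C–C bond and the attacked carbon's phenyl should ideally be near zero. No one feature explains every design, so the energies will choose my six.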